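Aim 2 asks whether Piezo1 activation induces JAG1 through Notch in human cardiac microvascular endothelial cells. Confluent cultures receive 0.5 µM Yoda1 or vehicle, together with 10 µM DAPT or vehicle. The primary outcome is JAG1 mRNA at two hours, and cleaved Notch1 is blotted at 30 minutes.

A modest reduction with DAPT alone will be classed as inconclusive, because DAPT can lower Yoda1-evoked calcium entry by about 30%. Since that estimate is provisional, parallel fura-2 wells will receive identical doses and timing. Calcium loss will be calculated as 1 − (inhibitor area / vehicle area), after subtracting baselines and controls lacking Yoda1. It will not serve as a correction factor.

We will add an arm with the ADAM10 inhibitor GI254023X at 5 µM. Pathway dependence will be inferred only if this suppresses both Notch1 cleavage and JAG1 induction while sparing calcium entry.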